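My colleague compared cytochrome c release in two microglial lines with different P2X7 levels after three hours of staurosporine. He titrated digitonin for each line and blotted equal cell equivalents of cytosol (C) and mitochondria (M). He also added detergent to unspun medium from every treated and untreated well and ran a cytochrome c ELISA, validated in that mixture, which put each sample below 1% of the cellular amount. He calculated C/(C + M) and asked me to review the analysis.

His ratio is suitable for these samples. It becomes misleading when an appreciable share of the released cytochrome c leaves the cells. That appears to happen during long amyloid β exposures, when microglia load the protein into microvesicles according to their P2X7 activity. Cytosolic readings can then narrow or reverse a difference, and one should compare mitochondrial loss against each line's untreated control and collect the vesicles.

The deciding fact here is the ELISA. The medium was unspun, so any vesicles were still in it, and detergent made their contents accessible. Cytochrome c itself was negligible in every group, which a low LDH reading could never have established. There is therefore no meaningful exported pool missing from C + M.

He should go ahead with C/(C + M), using bands within the linear range of detection. For each line, he should subtract the untreated ratio from the treated ratio, then report the difference between those increases with a confidence interval across independent experiments. A separate vesicle preparation is unnecessary.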